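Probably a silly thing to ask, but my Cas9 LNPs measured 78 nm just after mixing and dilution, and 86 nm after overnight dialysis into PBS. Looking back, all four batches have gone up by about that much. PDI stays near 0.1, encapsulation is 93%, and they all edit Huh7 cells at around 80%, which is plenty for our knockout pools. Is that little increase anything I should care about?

No, that's normal, and I'd carry on as you are. LNPs commonly grow a little during dialysis because the ionisable lipid loses its charge as the pH rises, allowing some particles to fuse while the remaining ethanol leaves. A reproducible 8 nm increase with your PDI, encapsulation and editing describes a good prep.

Record the size after dialysis as your batch value, and use these four batches as your reference range. I'd only investigate if a future prep kept growing in the fridge, its PDI climbed above about 0.2, or its encapsulation or editing dropped.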